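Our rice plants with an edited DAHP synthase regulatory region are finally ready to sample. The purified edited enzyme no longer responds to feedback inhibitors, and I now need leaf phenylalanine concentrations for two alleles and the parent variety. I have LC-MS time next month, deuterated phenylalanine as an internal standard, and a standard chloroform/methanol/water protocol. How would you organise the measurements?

Plan around arogenate, which your edits may cause to build up. With that protocol, nearly half or so would end up counted as phenylalanine, and your deuterated standard cannot detect the gain.

First, make the preparation alkaline. After extracting on ice in 2:1 methanol:chloroform and centrifuging, combine 175 µL of supernatant, 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex, spin and lyophilise the upper phase, then take it up in 100 µL of 80% methanol with 1 mM NaOH.

Second, separate the two compounds on zwitterionic HILIC. Arogenate mimics phenylalanine in the spectrometer, including its fragmentation, so quantify only the m/z 164.071 negative-ion peak that elutes with your standard. The later peak lets you follow arogenate.

Third, check your own material. Readings can be up to sixfold high in arogenate-rich Arabidopsis, but that estimate rests on little data and may not apply to rice. Prepare matching aliquots using water and omitting NaOH. A shift from arogenate towards phenylalanine in those aliquots reveals conversion. Report the concentrations from the alkaline preparation.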